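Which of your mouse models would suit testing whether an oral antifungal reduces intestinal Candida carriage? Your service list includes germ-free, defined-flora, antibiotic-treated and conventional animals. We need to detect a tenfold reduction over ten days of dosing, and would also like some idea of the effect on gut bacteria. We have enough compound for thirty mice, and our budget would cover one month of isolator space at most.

I'd use antibiotic-treated mice. They carry Candida at high, steady levels, making a tenfold drop readily measurable, and need no isolator.

1. Give penicillin (1,500 U/mL) and streptomycin (2 mg/mL) in the drinking water from four days before inoculation until the end, since carriage falls after withdrawal.

2. Gavage about 10⁷ C. albicans cells, allow a week, and balance groups by baseline stool count.

3. Assign ten mice each to vehicle, low dose and high dose, housed in pairs and analyzed allowing for cage. That should give roughly 80% power or better if the standard deviation is about half a log.

4. Plate stool on days 0, 3, 7 and 10, and cecal contents at the end. Wash samples first, since drug carried onto the agar can mimic efficacy.

5. Use the remaining compound in ten conventional mice, with their own vehicle controls, for 16S sequencing before and after dosing. Antibiotics distort the flora too much to judge bacterial effects in the main study.

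Defined-flora mice are better if you must measure both outcomes in the same animals, but carriage depends on the community, and a month leaves little room for a pilot. Germ-free mice tell you nothing about bacteria, and conventional mice usually carry Candida too erratically for the efficacy test.

If C. glabrata is also a target, the conventional group might give a secondary efficacy readout. One gavage of 10⁸ cells can persist for three weeks in C57BL/6J mice on plain water, but this varies between facilities and clearance is common. First check that most mice stay positive in a pilot without compound. Expect only about 10³ CFU/g in the cecum, so a tenfold drop will need several plates of undiluted homogenate to detect.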